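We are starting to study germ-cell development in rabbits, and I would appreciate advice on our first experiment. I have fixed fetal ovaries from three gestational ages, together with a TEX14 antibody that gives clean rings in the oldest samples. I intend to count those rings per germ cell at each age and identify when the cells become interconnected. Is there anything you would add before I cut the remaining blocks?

Add RacGAP and use it for the count. In mouse ovaries, TEX14 builds up on bridges that already exist, reaching about half at E12.5 and about nine in ten at E14.5. If rabbits have a similar lag, your design would date TEX14 arrival and mistake it for the onset of connection. That timing is not established in rabbits, so measure it without borrowing the mouse fractions.

First confirm that the RacGAP antibody works in your tissue and labels nearly all TEX14-positive bridges. Co-stain both with germ-cell and membrane markers in thick sections, using z-steps of at most 0.5 µm. Without viewing TEX14, count RacGAP rings or bars linking two germ cells, excluding ordinary midbodies and remnants by inspection in three dimensions. Then grade TEX14 on each, treating patches as positive. Never make it a condition for inclusion.

Report bridges per germ cell and the TEX14-positive fraction separately for each ovary. A rise confined to that fraction indicates maturation. Electron microscopy can help check whether the earliest bridges are open.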